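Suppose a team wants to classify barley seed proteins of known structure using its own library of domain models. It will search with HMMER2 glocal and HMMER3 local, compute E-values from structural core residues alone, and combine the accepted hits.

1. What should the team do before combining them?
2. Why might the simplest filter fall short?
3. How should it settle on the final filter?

1. Count each program's wrong hits at several cutoffs, using a few hundred similar proteins of known superfamily and this library. Check the strongest apparent errors for real relatedness.

2. One threshold can impose two standards. In core-rescored SCOP searches of Pfam, HMMER3 must be cut roughly 100 to 1,000 times more strictly to pass an equal fraction of wrong hits. That gap isn't established for other libraries.

3. Keep a shared cutoff if verified errors are similar and acceptably few. If not, set each program's cutoff to meet a common error target.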